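Dear colleague,

A microscopist mapping a surface with a hovering pipette would naturally assume that its readings are heights. Yet the pipette hovers closer to strongly charged surfaces, so they seem too low, and a weakly charged film lying on one seems too thick.

Yeast geneticists meet something similar when they judge size control by the volume a cell gains before committing to division. Slow growers gain less in the same time, and seem to have lost a brake. In each case, an unrecorded difference enters the measurement. Now consider your project.

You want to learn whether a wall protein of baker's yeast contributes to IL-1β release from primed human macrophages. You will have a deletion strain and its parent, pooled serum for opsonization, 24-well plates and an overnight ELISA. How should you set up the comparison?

Your counterpart to charge or growth rate is how readily each strain is eaten. If the mutant is swallowed more often, numbers could conceal weaker stimulation, and you would overlook the protein. This concern comes from bacteria, so for yeast it is only a suspicion.

Adding equal numbers need not put equal numbers inside. Measure uptake and IL-1β for each strain, opsonized and unopsonized, since serum coating may also dampen signalling. Stain in different colours before and after permeabilizing the macrophages; internal yeast carry only the second. Release may not require ingestion, so before crediting any result to uptake, titrate both inocula and compare IL-1β at matched internal counts.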